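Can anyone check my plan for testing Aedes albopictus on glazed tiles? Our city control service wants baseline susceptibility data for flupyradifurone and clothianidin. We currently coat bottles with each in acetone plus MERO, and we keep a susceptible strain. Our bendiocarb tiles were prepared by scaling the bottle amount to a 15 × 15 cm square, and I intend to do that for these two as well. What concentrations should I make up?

Establish your MERO level first, then find each dose afresh over about five orders of magnitude. Scaling is reasonable for bendiocarb because it goes on in plain acetone. Insecticides that require MERO can be roughly 10–200 times less potent on tiles, so your plan could label a susceptible population resistant. The reason is unknown, and glass tiles or added dispersant are unlikely to help.

Begin with 2000 ppm MERO in acetone and expose your strain to that alone. This check matters because the limited evidence comes from Anopheles stephensi, and Aedes may tolerate less. Lower the level if it kills your controls, then keep one diluent throughout. Clothianidin is far more responsive to MERO on tiles than in bottles: at 800 ppm you might need around fifty times as much insecticide as at 2000 ppm. Expect a shortfall of about tenfold against bottles even at the higher level.

For each compound, prepare eight solutions, starting at 10 mg/ml and diluting fivefold. Apply 1.125 ml per tile. Since mg/m² equals mg/ml × ml ÷ m², your tiles will carry 50 times the solution concentration, or 500 down to about 0.006 mg/m². Let them dry for an hour, expose susceptible adults for 30 minutes, and read mortality at 24 hours.

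Once you see where deaths climb, test more doses there. These compounds can be erratic, so confirm that kill approaches 100% on batches coated independently. Fit the curve and take twice the LC99.9, the dose killing 99.9%, as your provisional discriminating dose. Dividing that by 50 gives the mg/ml to make up. Lock in the adjuvant, volume and timings.

Whenever you test city mosquitoes, run standard bottles too, and include the susceptible strain in both formats. Survivors in that strain should make you doubt the assay, and topical application helps separate poor delivery from resistance. Use standard assays for official reporting, because validated tile doses do not yet exist.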